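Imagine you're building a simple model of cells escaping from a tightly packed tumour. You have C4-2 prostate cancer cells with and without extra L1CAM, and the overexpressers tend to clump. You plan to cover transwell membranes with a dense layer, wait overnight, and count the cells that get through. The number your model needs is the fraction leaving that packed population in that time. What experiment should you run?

You should run the one you planned. Some of you heard "clump" and wanted a second protocol, so let's recall when that instinct is right.

If you alter adhesion and then ask how motile the cells are, one transwell condition can mislead you. These very cells cross much less than controls when you seed many and wait a long time, and more than controls when you seed few and stop early. For a question about motility, you would run both, and you would want something like single-cell tracking before talking about individual cells.

Now look at what the model needs. It needs the fraction that leaves a packed population. Perhaps the cells hold on to one another, which is the probable explanation. Perhaps they secrete an attractant that keeps them in the upper chamber. Either way, a cell that stays has not left, and your count correctly records that. Thinning the cells out would remove the crowding you set out to study.

So take 24-well inserts with 8 µm pores. Count both suspensions carefully, and seed 2 × 10⁵ viable cells per insert, with replicate inserts of overexpressers and controls side by side. Put the same attractant beneath them all and incubate for 16 hours. Swab the upper surface, then fix, stain and count the underside.

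If you count sample fields, scale up to the whole membrane area. Divide that total by the number seeded, and you have the fraction that crossed for each line. Divide the overexpressers' fraction by the controls' fraction, and you have the effect of L1CAM. Expect that ratio to be well below one.

Repeat with independent cultures, and record the density and duration beside the result. Then describe it as the fraction of cells leaving a crowded population in 16 hours, and put it into your model.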